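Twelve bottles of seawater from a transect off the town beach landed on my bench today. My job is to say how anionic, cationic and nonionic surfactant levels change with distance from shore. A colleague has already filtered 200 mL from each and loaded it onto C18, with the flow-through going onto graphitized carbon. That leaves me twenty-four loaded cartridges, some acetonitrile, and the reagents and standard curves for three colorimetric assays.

Twenty-four cartridges must mean twenty-four vials. Merging each pair would put the anionics from C18 back with the cationics from carbon, suppressing the cationic colour, and those cationics could make the nonionics look too abundant. A shift in the mixture could then masquerade as an offshore trend.

I'll dry every eluate individually and dissolve it in a measured 4 mL of water. Neither sorbent is fully selective, so each station needs six blank-corrected assays, three per extract. For each class, I'll multiply both concentrations by 4 mL, total them, and divide by 200 mL.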